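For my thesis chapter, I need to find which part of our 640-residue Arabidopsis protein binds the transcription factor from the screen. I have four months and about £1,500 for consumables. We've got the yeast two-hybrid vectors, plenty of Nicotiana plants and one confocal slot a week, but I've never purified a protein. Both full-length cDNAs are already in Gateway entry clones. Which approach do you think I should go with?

I'd map it by yeast two-hybrid, then confirm by co-IP in Nicotiana. That needs no purification and should fit your budget.

- In month one, confirm that the full-length pair interacts in yeast, with the transcription factor as prey because it may autoactivate as bait. Meanwhile, make six to eight overlapping fragments as entry clones, cutting between AlphaFold domains.
- In month two, test them on medium lacking histidine with a 3-AT series, each against empty prey. Blot the negatives, since an unstable fragment looks like a non-binder.
- In month three, trim the smallest binder and delete that region from the full protein, to test both sufficiency and necessity. Delete 10 to 25 residues at a time, since a large cut can disable a neighbouring site, or use surface substitutions if it's a compact fold. Where a deletion abolishes binding, try a same-length scrambled replacement. If binding returns, that stretch probably just supplies spacing.
- In month four, co-IP the tagged transcription factor with GFP fusions of the full protein, minimal fragment and non-binding mutant, plus GFP alone. Harvest two to three days after infiltration, and use your confocal slot to check that the proteins still share a compartment.

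Pilot the full-length co-IP early, and check whether your entry clones have stop codons before choosing C-terminal tags. Half-volume or quarter-volume Clonase reactions will stretch the money.

If the pair fails in yeast or key fragments autoactivate, map by split luciferase in leaves instead, provided you can borrow a luminometer. I'd keep BiFC as supporting evidence, because its irreversible assembly readily gives false positives.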